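Dear colleague,

Whenever detection takes an extra step, whatever skips that step is scored as absent.

Biochemists locate trouble spots in protein synthesis by finding ribosomes halted on the message. Some real spots give no signal, probably because the ribosomes let go instead of waiting there to be detected.

Microbiologists judge gut colonisation from mouse faeces, which requires bacteria to be shed as well as present. For unknown reasons, a strain can go undetected for weeks and still be living inside. Both groups risk crossing off something real, which brings me to your proposal.

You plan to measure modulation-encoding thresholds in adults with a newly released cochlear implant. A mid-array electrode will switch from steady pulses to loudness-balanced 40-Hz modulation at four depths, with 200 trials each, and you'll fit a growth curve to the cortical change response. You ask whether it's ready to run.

Your extra step, like staying attached or being shed, is producing a wave at the switch. With the implant for which there's evidence, that wave usually vanishes below full depth although modulation is still encoded. We don't know why, but I'd suspect inflated or indeterminate thresholds with yours too.

So amend the plan to test the 40-Hz steady-state response within the same trials. Pilot a sampling rate near 262 kHz, checking that each pulse's artifact ends before the next so that you can interpolate across it. Add runs at 34, 37, 40 and 43 Hz, and require a phase-derived delay of 30–50 ms to exclude artifact. Then take the shallowest significant depth as your upper bound, whether or not a change response accompanies it.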